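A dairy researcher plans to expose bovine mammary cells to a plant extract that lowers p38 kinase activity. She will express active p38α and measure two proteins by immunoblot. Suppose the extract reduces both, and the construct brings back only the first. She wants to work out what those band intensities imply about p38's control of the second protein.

A band reflects the combined influence of every isoform controlling that protein. In a simple model, Y = b + w₁A₁ + w₂A₂, where b is baseline, each A is an isoform's activity and each w is its influence. Restoring A₁ leaves the change w₂ΔA₂, so failed rescue cannot exclude the family.

Unequal weights occur for JNK in cultured pancreatic cancer stem-like cells and need testing for bovine p38. Separating them requires lowering one activity at a time. Before reassigning the second protein, she should silence each expressed isoform beside nontargeting siRNA and blot both proteins and the isoforms.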